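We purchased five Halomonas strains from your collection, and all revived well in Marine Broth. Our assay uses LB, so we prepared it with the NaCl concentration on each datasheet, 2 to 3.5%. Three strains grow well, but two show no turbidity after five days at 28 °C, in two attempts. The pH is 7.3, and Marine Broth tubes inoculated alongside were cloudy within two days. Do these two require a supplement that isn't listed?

Probably not. My best bet is that they need more NaCl, as Halomonas strains often need more in LB than in Marine Broth, possibly because LB lacks the other seawater salts. The datasheet figure may also mean NaCl added to Marine Broth.

Try LB with 8% NaCl (80 g/L, counting any in the premix), with a Marine Broth control. Inoculate with fresh cells washed in 3% NaCl to limit carryover. Expect an answer within three days, but keep negatives for a week, and confirm growth by subculturing in the same medium.

If that fails, they may need magnesium or calcium, both scarce in LB. Try your LB with 20 mM MgSO4, 2 mM CaCl2 and 10 mM KCl, added from separate sterile stocks after autoclaving, alongside LB with magnesium alone.

If none works, make LB in artificial seawater, then try adding vitamins and trace elements. Use the successful recipe for all five strains so that your assay stays comparable, first checking that the other three tolerate it.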